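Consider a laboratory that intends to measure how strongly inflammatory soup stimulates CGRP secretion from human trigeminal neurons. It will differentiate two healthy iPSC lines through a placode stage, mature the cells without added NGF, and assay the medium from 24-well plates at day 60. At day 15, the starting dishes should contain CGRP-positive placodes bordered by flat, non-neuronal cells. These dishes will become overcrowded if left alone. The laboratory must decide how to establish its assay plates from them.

Replate all the cells in the dish, and keep the culture mixed until harvest. Selecting the placodes by hand gives cleaner wells, but the neurons soon lose most of their CGRP. Passaging is not responsible, since CGRP survives when the surrounding cells are carried along. Those cells may specify peptidergic identity, or they may only supply trophic or density-dependent support.

A workable procedure is to dissociate with Accutase on day 15 and seed on Matrigel at 200,000 cells/cm². The maturation medium contains N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. From day 55 onward, CGRP is measured by ELISA after 24 hours of soup or vehicle, with four hours of 80 mM KCl as the positive control. Forskolin promotes secretion and must be matched between treatments.

The evidence covers a single induction protocol and a single medium. A laboratory with a similar protocol should therefore start with mixed cultures, and purify only after a matched comparison shows that purified neurons retain both CGRP staining and soup-evoked release.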